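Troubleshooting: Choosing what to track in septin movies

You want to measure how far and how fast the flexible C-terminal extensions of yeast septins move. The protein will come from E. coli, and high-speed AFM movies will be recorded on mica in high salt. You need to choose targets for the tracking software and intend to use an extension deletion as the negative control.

A spot that is absent from a deletion movie can be either the deleted domain or something that domain was holding. Filaments of one bacterially produced yeast septin complex, at any rate, have one-sided dots about 32 nm apart under these conditions, and certain extension deletions eliminate them. They are thought to be host lipid. Tracking them could therefore give you the mobility of cargo.

**Check before tracking.** Use chloroform and methanol to extract equal amounts of a spotted and a bare construct. Also extract a sample spiked with lipid at or below the amount estimated from spot size and count. Run thin-layer chromatography, including a buffer blank and both phospholipid and detergent standards.

**If either substance appears.** The preparation has carry-over. One possible remedy is to wash immobilized protein with CHAPS, remove the detergent, verify the complex, and film with and without added lipid. Spots that disappear and return with lipid are likely bound lipid.

**What to report.** Interpret tracks as probable domain motion if only the spike is detected. Otherwise, report the motion of extension-dependent features and leave domain stiffness uncalculated.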